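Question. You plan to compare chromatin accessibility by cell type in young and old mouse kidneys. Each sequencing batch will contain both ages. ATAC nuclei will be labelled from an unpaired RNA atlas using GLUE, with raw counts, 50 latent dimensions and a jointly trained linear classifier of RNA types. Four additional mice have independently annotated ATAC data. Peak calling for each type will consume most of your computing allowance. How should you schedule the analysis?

Model answer. Confounding of age with batch is the obvious concern, but every batch contains both ages.

The schedule depends more on the fact that a space serving two kinds of data is being trained on answers from only one. Such training can improve the labelled side without helping the other, probably because it emphasises distinctions that the second measurement does not follow.

Here RNA supplies the answers, while everything expensive depends on ATAC assignments. In GLUE, the added classifier tends to make those less accurate, even for shared types. Peaks would then be called on mixed populations, and an ageing change could be diluted or credited to the wrong type, with no allowance left for a rerun.

Settle the labels first. Default to unsupervised GLUE, followed by a 30-neighbour classifier fitted to the RNA embedding. If supervision is still wanted, choose its loss weight on two annotated mice and compare it with zero weight on the other two, using the same seeds and readout. Retain it only if mean per-type ATAC recall improves by more than run-to-run variation, and book the peak calling after that decision.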